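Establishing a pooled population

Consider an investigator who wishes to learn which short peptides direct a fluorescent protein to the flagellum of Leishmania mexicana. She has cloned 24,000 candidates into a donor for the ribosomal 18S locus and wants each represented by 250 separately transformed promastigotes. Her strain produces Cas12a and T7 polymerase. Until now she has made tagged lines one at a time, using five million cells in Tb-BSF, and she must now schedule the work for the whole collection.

The number of independent transfectants is the product of cells pulsed and integration efficiency, and efficiency itself contains two multiplying gains. Cleaving the target with Cas12a contributes about 25-fold. Replacing Tb-BSF with the Lonza Basic Parasite Nucleofector kit contributes roughly twentyfold more, without changing instrument or program. Together they yield about one transfectant per hundred cells.

Repeating her usual reaction would take around 2,000 cuvettes. With the kit and 10⁸ cells in each, she needs 24,000 × 250 ÷ (10⁸ × 0.01), or six.

Each load is washed in Tb-BSF, suspended in 100 µL of kit reagent, and mixed with 20 µL of heat-sterilized DNA comprising 10 µg of linear donor and 10 µg of 18S crRNA template. It is pulsed once on Nucleofector 2b program X-001, recovered in 20–50 mL, and selected six hours later. The kit's reagent, cuvette and volume should be adopted together, since their separate contributions are unknown.

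Evidence for the kit's advantage is limited, so she should first confirm the rate by limiting dilution from one cuvette.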